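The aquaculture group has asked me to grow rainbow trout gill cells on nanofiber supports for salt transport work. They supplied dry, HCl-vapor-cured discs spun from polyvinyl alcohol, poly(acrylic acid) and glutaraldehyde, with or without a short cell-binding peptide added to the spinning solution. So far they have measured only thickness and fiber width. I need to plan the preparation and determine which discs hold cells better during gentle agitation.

The decision that matters most is which bath comes first. Equilibrating these discs in fish cell medium sounds harmless, but the cure hasn't anchored the peptide. It would seep away, and I'd effectively be comparing two sets of plain discs.

I'll therefore start both sets, still dry, in 1 M NaOH for 12 hours at room temperature, handling it as a corrosive. That should keep the peptide in place with no coupling reaction to run. Medium washes follow until the pH holds at its fresh value, then mounting, 12 hours of ultraviolet light and 6 hours in medium at 37 °C. I'll cool everything to the trout cells' usual temperature before seeding.

After a few hours I'll shake at 50 rpm for 10 minutes and tally what stays and what floats, since undisturbed cells rest on almost anything.

I can't assume the benefit carries over to fish cells. If the sets look alike, I'll request dye-labeled peptide discs and measure release against pH-matched standards, to distinguish lost peptide from unresponsive cells.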